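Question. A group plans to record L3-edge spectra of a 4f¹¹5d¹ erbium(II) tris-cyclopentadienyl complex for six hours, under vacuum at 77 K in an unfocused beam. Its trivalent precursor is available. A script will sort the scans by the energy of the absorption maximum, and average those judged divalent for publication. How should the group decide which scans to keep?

Model answer. The script assigns identity from a single coordinate. Wherever two species almost coincide on that coordinate, one is read as the other. In gas chromatography of engineered leaves, for instance, a native compound emerges at nearly the same time as the drug precursor taxadiene and can be counted as product.

Here the overlapping pair is Er(II) and Er(III). The extra electron is in a diffuse 5d orbital and lowers the maximum by no more than about 1 eV. A script expecting a large shift would reject intact scans, while a tolerant window would admit oxidized ones.

Scans should be selected by their second derivatives. The precursor shows an additional minimum 2–3 eV below its maximum, which the divalent complex lacks. The group should measure the precursor and a 1:1 mixture with a simultaneous calibration foil, then divide the sample scans into consecutive blocks. Each block needs the same smoothing as the standards, and noise low enough to reveal the mixture's weakened minimum. They should average only the blocks recorded before any such minimum grows in, and describe these as predominantly divalent.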